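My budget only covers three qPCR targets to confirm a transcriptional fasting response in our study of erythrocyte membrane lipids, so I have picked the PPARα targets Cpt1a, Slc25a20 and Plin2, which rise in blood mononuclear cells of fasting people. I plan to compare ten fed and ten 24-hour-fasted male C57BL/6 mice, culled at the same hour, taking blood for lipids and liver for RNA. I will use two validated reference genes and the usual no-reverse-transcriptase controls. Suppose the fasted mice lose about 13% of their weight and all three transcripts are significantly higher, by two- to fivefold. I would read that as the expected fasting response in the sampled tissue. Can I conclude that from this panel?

You picked these genes from human blood cells and will measure them in mouse liver, so let's see whether the reasoning survives that move. Fasting releases fatty acids from fat stores, and the liver takes them up and activates PPARα. Cpt1a and Slc25a20 help carry them into mitochondria, while Plin2 coats the droplets that store the excess. All three belong to the liver's own fasting programme, so if anything you've moved to a tissue where they make more sense.

What else could separate the groups? These genes vary over the day, but you're culling at the same hour. The fed mice might not have eaten for a few hours, though that would tend to narrow the gap. And losing 13% of body weight is plausible for a mouse after 24 hours, which gives independent evidence that the fast took effect.

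Then I wonder whether the normalization holds in both groups, since a fasted liver shrinks and some housekeeping transcripts shift. Liver size drops out of a relative measurement, though, and you have two validated references. To manufacture your result, their combined level would have to fall at least twofold, which is the sort of instability validation excludes. Your no-reverse-transcriptase controls cover genomic DNA. A changing cell mixture might trouble me in blood, but hepatocytes will supply most of the liver RNA in both groups.

Is it a weakness that all three share a regulator? It would be if you were claiming to describe the whole fasting transcriptome, and their rise wouldn't prove that PPARα alone was responsible. Nor would it show that the liver response caused any change in erythrocyte lipids. But you're only confirming an expected response to a fast you imposed, in the tissue you sampled, and three concordant rises of that size with ten mice per group are enough for that.

So yes, go ahead with this panel. With those results, you can conclude that the livers showed the expected transcriptional response to fasting.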